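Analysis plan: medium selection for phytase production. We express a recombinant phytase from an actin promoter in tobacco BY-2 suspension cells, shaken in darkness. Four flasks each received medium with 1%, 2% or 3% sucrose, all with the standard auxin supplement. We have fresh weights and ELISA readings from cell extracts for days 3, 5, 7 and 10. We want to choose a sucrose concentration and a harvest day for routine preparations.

Most people would first pick the sucrose concentration that yields the most enzyme per flask, and that is the right analysis here.

Sugar itself becomes suspect in illuminated Physcomitrella expressing a protein from the actin5 promoter. That moss can live by photosynthesis, and 1% sugar can cost it most of its product over two to three weeks. Our cultures are dark-grown BY-2 cells, which do not photosynthesise and depend on supplied sugar for carbon and energy. A sugar-free group would simply starve, so we will proceed with the three existing groups.

For every flask and sampling day, we will multiply phytase per gram of fresh weight by the fresh weight available for harvest. We will plot these totals over time, with the flask as the unit of replication, and report means with confidence intervals. We will adopt the concentration and day with the highest total yield. If the leading options cannot be distinguished, we will keep the customary 3% sucrose and take the earlier harvest.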